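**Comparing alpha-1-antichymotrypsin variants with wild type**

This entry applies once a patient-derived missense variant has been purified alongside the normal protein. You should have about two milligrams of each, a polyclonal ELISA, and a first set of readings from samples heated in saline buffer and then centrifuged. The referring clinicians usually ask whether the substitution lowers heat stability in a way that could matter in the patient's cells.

Heat-loss curves arise because warmed molecules change shape, associate, and either pellet or bury their epitopes. Association is favoured in cells, where other macromolecules occupy much of the space. A variant can therefore follow the normal curve in dilute saline and still be distinctly less stable when crowded.

1. Adjust both proteins to 1 mg/ml in PBS, pH 7.4, with 0.1% polyethylene glycol. Equal concentrations matter for aggregation, and this trace of polymer does not crowd.
2. Dilute each protein fourfold into buffer and, separately, into 40% (w/v) Ficoll 70 in that buffer, using a positive-displacement pipette. **Never omit either protein's 30% Ficoll series.** These guard against a false negative and show whether any shift is specific to the variant.
3. Survey 37–70°C, because Ficoll may move the transitions. Then heat all four series together for two hours, in triplicate, at 2°C intervals around each midpoint. Hold matching controls at 4°C.
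4. Chill the tubes, spin for 20 minutes at 10,000 × g, and assay the supernatants. Confirm with cooled samples brought to the same low Ficoll concentration before spinning, and match the standards, since Ficoll can distort sedimentation and detection.
5. Convert readings to percentages of their own cold controls and fit T50. Obtain ΔT50 = T50(variant) − T50(wild type) in each medium, then ΔT50(Ficoll) − ΔT50(buffer), all with confidence intervals. A negative final figure shows that Ficoll penalizes the variant more.
6. Run native PAGE to detect soluble multimers. For a new cysteine, add reducing and non-reducing gels to find disulphide-linked dimers. Check inhibition at 37°C, since room temperature can flatter a variant.
7. Titrate Ficoll and compare dextran and sucrose before naming crowding as the cause, because the supporting evidence is limited. Tell the clinicians that the result describes irreversible damage to folded protein and does not measure folding inside cells.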